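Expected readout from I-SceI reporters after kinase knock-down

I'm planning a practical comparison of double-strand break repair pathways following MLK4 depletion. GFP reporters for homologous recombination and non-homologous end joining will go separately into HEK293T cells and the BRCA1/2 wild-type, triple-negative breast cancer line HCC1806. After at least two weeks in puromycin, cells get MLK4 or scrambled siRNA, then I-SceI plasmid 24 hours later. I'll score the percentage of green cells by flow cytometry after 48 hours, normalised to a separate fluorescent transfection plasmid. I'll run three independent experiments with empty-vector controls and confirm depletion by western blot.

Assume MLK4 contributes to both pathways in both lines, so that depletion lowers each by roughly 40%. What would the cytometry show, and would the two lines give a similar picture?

To be counted, a cell must retain the reporter, take up I-SceI, be cut, repair the break in a way that restores GFP, and accumulate enough protein. Untransfected cells drop out early, particularly in HCC1806, but your transfection marker corrects for that. Precise religation and other repair outcomes remain dark, which lowers the yield in both siRNA arms without hiding a proportional change.

I did wonder whether weak homologous recombination in HCC1806 could conceal the effect, since wild-type BRCA1/2 does not guarantee full proficiency. However, it would have to bring the signal almost down to the empty-vector background. A partial defect would not do that: an illustrative 1% falling to 0.6% is 500 versus 300 green cells among 50,000, easily resolved above a background near 0.05%. Nothing here suggests a more severe defect.

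Expect almost no green cells without I-SceI, and roughly one to several percent with I-SceI and scrambled siRNA, probably more in HEK293T than in HCC1806. After background subtraction and normalisation, MLK4 depletion should give about 0.6 of the scrambled value for both reporters. The two lines should therefore show a similar relative picture, despite different raw percentages.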